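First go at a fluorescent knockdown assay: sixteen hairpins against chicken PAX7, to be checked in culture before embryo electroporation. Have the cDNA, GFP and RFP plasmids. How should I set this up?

Put the PAX7 sequence after the GFP stop codon and before the polyA signal, then co-transfect this reporter with each hairpin and RFP. A good hairpin lowers green relative to red, and you avoid making active PAX7 protein. Check that your cDNA contains all sixteen sites, especially any in the UTRs. Unless they cluster within one short stretch, make separate reporters with sense fragments of about 400–650 bp, since a full-length insert can understate knockdown, especially far from GFP. Keep a few dozen bases around each site, and overlap neighbouring fragments so that a shared hairpin can show whether they agree.

- Use chicken DF-1 cells if you can, with the hairpin vector you'll electroporate. HEK293T cells are easier and fine for ranking, provided the hairpin promoter works in them.
- For a 24-well plate at about 70% confluence, start with 50 ng of the matching reporter, 50 ng of RFP and 400 ng of hairpin plasmid per well. Omit the RFP if the hairpin vector already carries it, and make sure that vector isn't green.
- Make one reporter and RFP master mix per fragment, and run duplicate wells on two or three separate days.
- Include empty vector and a non-targeting hairpin for each fragment, since baseline brightness can differ. Add a GFP hairpin as a positive control, and untransfected and single-colour wells for gating. Check the winners against plain GFP to exclude nonspecific suppression.
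- Read at 48 hours by flow cytometry. Gate on red cells, take the median green/red ratio and divide by that fragment's non-targeting value. Don't gate on green, because you would lose the best-silenced cells.

Without a cytometer, image at fixed, unsaturated exposures and measure background-subtracted green within a red mask. Run a small pilot with just the controls first, aiming for at least 80% knockdown with the GFP hairpin.

Retest the best five with a quarter as much hairpin plasmid, topped up with empty vector, as those that stay potent are better bets in the embryo. Take forward two or three with separate target sites and no close match to PAX3. Electroporate one side and stain with the DSHB PAX7 monoclonal after about 24 hours, comparing with the other side and with control-hairpin embryos.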